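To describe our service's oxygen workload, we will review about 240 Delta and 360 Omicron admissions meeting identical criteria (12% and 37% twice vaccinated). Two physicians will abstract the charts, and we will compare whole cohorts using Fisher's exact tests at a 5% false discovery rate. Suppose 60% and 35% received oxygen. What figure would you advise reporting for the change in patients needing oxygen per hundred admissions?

Your figures correspond to 144 of 240 Delta admissions and 126 of 360 Omicron admissions receiving oxygen, a difference of 25 percentage points with a standard error of about four points.

If that turned out to mislead despite agreement between your abstractors and sound testing, I would look first at what receiving oxygen meant in each period. Both physicians could faithfully record a change caused by prescribing thresholds or documentation. However, explaining the whole gap would require about 90 additional Omicron patients to have needed oxygen without it being given or recorded. That is implausible on the same service without a conspicuous shortage or policy change, and oxygen is usually well charted.

The vaccination imbalance is another candidate, since your tests do nothing to account for it. Vaccination, prior infection and incidental positive admissions may explain a good part of the fall. That would matter if you attributed it to the variant itself, but your service had to care for the patients who actually arrived. Adjusting them to a common vaccination rate would describe a hypothetical workload, so the whole-cohort comparison is the right one.

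Finally, a reader could mistake the rate for total demand. With more Omicron admissions, the number receiving oxygen falls only from 144 to 126, or 12.5%, and daily demand also depends on period length, treatment duration and flow. Giving the counts and denominators prevents that misreading without changing your estimate.

I would report 25 fewer patients receiving oxygen per hundred admissions in the Omicron period, falling from 60 to 35, with a 95% confidence interval of about 17 to 33 fewer. Label it as the observed, unadjusted difference on your service and show vaccination alongside. Fisher's test will give a p value far below 0.001, which should comfortably survive your false discovery correction.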